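Is a dead cell necessarily an open one? Brief treatment with trifluoroacetic acid kills Staphylococcus aureus completely, yet subsequent protein analysis identifies far fewer peptides than it does after mechanical breakage. Possibly the wall is incompletely disrupted. More generally, killing a specimen does not show that its interior has become accessible.

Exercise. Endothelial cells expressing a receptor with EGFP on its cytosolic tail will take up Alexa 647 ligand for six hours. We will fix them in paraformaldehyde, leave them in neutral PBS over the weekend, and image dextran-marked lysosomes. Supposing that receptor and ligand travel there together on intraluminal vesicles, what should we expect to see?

Solution. Fixation, like the bacterial treatment, kills without necessarily opening every barrier. Here the barriers are membranes, and even a cytosolic tag ends up behind them once it enters intraluminal vesicles. If PBS fails to neutralize that space, EGFP remains quenched beside bright ligand. Expect that lysosomes may show little or no green, falsely suggesting recycling or destruction. Such masking is known for one receptor, although retained acid is only a proposed explanation.

Neutral storage is therefore insufficient grounds for trusting a negative, and the cells should be permeabilized first. Membranes call for detergent where bacterial walls call for beads. Use fixable dextran, and treat half the fixed dishes with 0.25 mg/mL saponin in neutral PBS for 20 minutes. Compare dextran-positive compartments in both sets under identical settings. Masked EGFP should become visible, although digested EGFP cannot return.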